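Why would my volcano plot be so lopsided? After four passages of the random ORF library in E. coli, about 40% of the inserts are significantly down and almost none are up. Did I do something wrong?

Probably not. Expressed random ORFs are much more likely to burden E. coli than help it, and four passages turn small costs into significant depletion, so 40% down is plausible. These are the explanations I would consider, likeliest first.

1. The costs are real. Depleted inserts should decline steadily across replicates, and often encode more hydrophobic peptides. If you want milder effects, lower the induction or use fewer passages.
2. Normalization has shifted your zero. Counts are relative, so a few expanding clones can push everything else down. Check whether empty vector or a handful of inserts dominates the final reads, then renormalize to neutral controls, such as inserts with very early stops.
3. Rare inserts dropped out through bottlenecks. Plot fold change against starting abundance. If the losses are mostly rare inserts and differ between replicates, filter on starting counts (around 50 reads), and transfer at least 1,000 cells per insert next time.

Start with that plot and highlight the early stop inserts, since it needs no new data. If they sit near zero and abundant inserts are also depleted, trust the depletion. Before quoting the 40%, cluster the inserts by sequence similarity and count each family once, using its most precisely measured member. Mutation or library construction can turn one costly insert into many near-identical variants that all fall together.

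If it remains unclear, compete about ten depleted clones and a few unchanged ones against a control, with and without induction. In the next run, an uninduced arm and spiked neutral controls will answer this directly.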